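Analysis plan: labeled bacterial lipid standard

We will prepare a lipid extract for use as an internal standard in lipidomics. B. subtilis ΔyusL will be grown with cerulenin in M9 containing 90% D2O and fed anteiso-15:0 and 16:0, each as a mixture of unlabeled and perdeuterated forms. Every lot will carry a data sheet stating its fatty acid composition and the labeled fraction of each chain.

The conventional approach would be to harvest after two 1:20 passages, assume 0.25% carryover, and copy the feed ratio onto the data sheet. This risks an unfinished lot, because removal of native chains and adjustment to feeding have been described as taking five to eight passages. In addition, chains fed in equal amounts do not take equal shares of the membrane.

We will therefore allow for eight passages after D2O adaptation. The starter and all passages will be analyzed by GC/MS, with regrowth times logged. For this standard, we set the limit for unsupplied native chains at 1% of total fatty acids. Cultures that exceed it, or whose regrowth is still changing, will be passaged and analyzed again. Persistent peaks will be compared with a blank of medium and its BSA carrier.

A parallel culture will receive cerulenin without fatty acids. Growth there will void the run and require titration of fresh inhibitor.

Lots will be extracted once they meet the limit with stable regrowth, and the data sheet values will be calculated from GC/MS of the harvested material.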